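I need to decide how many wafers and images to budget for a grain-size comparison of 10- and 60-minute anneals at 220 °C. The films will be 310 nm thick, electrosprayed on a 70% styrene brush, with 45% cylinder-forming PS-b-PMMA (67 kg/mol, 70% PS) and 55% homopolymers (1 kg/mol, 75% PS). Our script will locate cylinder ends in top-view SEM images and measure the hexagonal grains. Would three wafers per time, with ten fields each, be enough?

Any count assumes that there will be cylinder ends to see. That assumption comes from how the copolymer behaves alone on this surface, yet it is now the minority ingredient. Whatever populates an interface helps set the alignment above it, and a small, abundant additive can take over that job.

My homopolymers probably congregate at the brush, where flat cylinders would allow the PS matrix and its short chains to cover a surface that likes them. The script would then be hunting for dots among stripes. Even dots wouldn't reassure me, since PS-rich blends can show a hexagonal top view from spheres. Sixty images could give me a precise grain size for the wrong structure.

Total PS comes to about 0.73, well clear of lamellae. With this much very short homopolymer, a 70% brush gives horizontal cylinders, and it is lamellae that mostly stand, so the neat-film rule points the wrong way.

I'll budget a pilot first, with one wafer per time, each viewed from above and in full cross section. If the cylinders are horizontal as expected, I'll replace dot finding with a measure of stripe orientation correlation. Then I'll run three wafers per time and use the scatter between wafers to set the final number.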